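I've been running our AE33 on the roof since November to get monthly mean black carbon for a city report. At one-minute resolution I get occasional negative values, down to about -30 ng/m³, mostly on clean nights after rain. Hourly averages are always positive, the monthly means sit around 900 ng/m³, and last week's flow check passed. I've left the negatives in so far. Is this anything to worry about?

No, this is normal, and you're right to leave the negatives in. The AE33 calculates black carbon from the tiny change in filter attenuation between readings, so when the air is very clean, noise will sometimes push the result below zero. Values down to -30 ng/m³ are within the expected noise at one-minute resolution, and changing humidity after rain can add a little as the filter gains or loses water.

The negative excursions balance equally spurious positive ones, so deleting them or setting them to zero would bias your means slightly upward. With positive hourly averages, a passed flow check and monthly means near 900 ng/m³, there is no need to smooth the data or adjust the instrument.

For the report, average all valid minutes into hours and then into months, excluding only tape advances, maintenance and flagged faults. Requiring 75% completeness at each step is a common choice. One sentence in the methods will cover it: "Negative one-minute values, reflecting instrument noise at low concentrations, were retained in all averages."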